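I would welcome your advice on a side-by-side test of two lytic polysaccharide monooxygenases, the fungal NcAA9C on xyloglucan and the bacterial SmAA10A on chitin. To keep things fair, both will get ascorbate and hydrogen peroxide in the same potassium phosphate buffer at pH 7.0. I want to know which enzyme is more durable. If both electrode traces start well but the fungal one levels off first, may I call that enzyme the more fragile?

Such traces arise from two things, the speed of the active enzyme and the rate at which it is lost. Phosphate changes the second unequally for your pair. Relative to MOPS at pH 7.0, it hastens inactivation of NcAA9C on xyloglucan and slows its copper reduction about tenfold. The initial rate stays normal, since one reduction supports several cleavages. SmAA10A shows only modest changes in reduction and nearly identical progress curves on chitin. Your shared buffer would therefore handicap one enzyme, and a good start would not warn you.

1. Move both enzymes into 50 mM MOPS at pH 7.0 with 0.1 M KCl.
2. Start with 50 nM NcAA9C, 4 g/L xyloglucan, 100 µM H2O2 and 100 µM ascorbate. Adapt the loadings for SmAA10A and chitin.
3. Record initial rates and whole curves. Any later buffer change must be judged on both of these and on reduction rate.
4. Add fresh enzyme at any early plateau. Renewed consumption shows inactivation rather than exhausted reagents.

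Rank durability from the full MOPS curves, and state the buffer and substrate beside each result.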